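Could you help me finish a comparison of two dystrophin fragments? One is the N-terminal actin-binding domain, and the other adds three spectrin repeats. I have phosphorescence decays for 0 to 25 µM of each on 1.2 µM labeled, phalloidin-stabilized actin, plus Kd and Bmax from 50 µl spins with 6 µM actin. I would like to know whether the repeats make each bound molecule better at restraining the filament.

Your spins contained five times the actin concentration of your cuvettes. Kd and Bmax are apparent constants, and they may survive that dilution for one fragment but fail for its relative, even after depletion correction. If true occupancy were half your estimate, that fragment would look half as effective. Evidence for such failures is limited, so test both fragments instead of applying a factor.

1. Repeat both binding series at 1.2 µM actin, through 25 µM fragment, with the cuvettes' label, phalloidin, buffer and temperature. Spin 250 µl to keep your usual pellet size.
2. Take v, fragments bound per protomer, from these spins alone. Overlay your old predictions to see whether they held.
3. Convert initial and final anisotropies using θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].
4. Fit θ = θsat − (θsat − θ0)(1 − v)^n, with θ0 from bare actin. Report maximal restriction and n, the approximate protomers affected per fragment, separately. Claim cooperativity only if the curve clearly beats a line.
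5. Check bundling by turbidity and interfilament FRET, with 20 mM MgCl2 as a positive control.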